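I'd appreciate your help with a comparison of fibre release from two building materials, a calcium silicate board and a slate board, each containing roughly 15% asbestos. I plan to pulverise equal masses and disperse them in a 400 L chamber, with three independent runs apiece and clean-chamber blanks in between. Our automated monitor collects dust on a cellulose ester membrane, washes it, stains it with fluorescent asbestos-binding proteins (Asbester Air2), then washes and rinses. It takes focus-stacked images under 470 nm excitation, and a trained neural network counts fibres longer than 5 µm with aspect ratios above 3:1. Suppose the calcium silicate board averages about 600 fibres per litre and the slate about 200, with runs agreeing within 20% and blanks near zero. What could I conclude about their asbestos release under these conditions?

The comparison depends on the counted objects being asbestos in both dusts. Clean-chamber blanks exclude carryover, but cannot show whether the boards' other constituents are counted. Calcium silicate board can contain cellulose and needle-like silicates, which might fluoresce or take up some probe.

To erase the difference, however, such objects would have to supply about 400 of the 600 fibres per litre while contributing almost nothing to the slate count. Each would need to remain bright after washing and meet the length and shape criteria. The proteins bind asbestos selectively, most matrix debris is not fibrous, and both boards contain abundant real asbestos. Some false counts are plausible, but two-thirds of the total is unlikely.

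Matrix could also hide fibres, particularly those still coated in slate cement. Erasing the difference this way would require missing two-thirds of the slate's countable fibres while missing none from the other board. Washing reduces obscuring dust, and fibres locked inside cement fragments have not been released as free fibres, so this is also unlikely to explain the gap.

The reasonable conclusion is that the calcium silicate board releases roughly three times as many countable airborne asbestos fibres per unit mass under this pulverisation and dispersal procedure. The gap is well beyond the run-to-run variation and is consistent with a more friable matrix, although asbestos type may also contribute. Electron microscopy with elemental analysis could refine the absolute counts. The ratio applies to these two pulverised products and does not establish release from intact boards.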